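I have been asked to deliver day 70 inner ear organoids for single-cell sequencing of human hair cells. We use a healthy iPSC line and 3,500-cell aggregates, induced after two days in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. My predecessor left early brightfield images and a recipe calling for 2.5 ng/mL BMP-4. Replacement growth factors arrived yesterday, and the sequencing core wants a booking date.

First I must find which dose of this BMP-4 gives an outer epithelium about 36 µm thick on day 3. Everything I sequence depends on that induction. The inherited dose belongs to the old preparation, and although doses usually carry across healthy lines, a different lot can reportedly shift them up to sixteenfold. I could spend ten weeks growing the wrong tissue.

I will run zero plus doublings from 0.625 to 20 ng/mL. On day 3, while the layer is still visible, I will image ten aggregates per dose, measure three places on each, and average by aggregate and then by dose. The mean nearest 36 µm wins, with about 6 µm either way as a loose guide. A thicker layer calls for more BMP-4.

Labs have had mixed success with this target, so I will confirm the booking only after seeing day 21 vesicles positive for CDH1, TFAP2A, SOX10, SOX2 and SIX1. I will check MYO7A from day 65 and budget for only about a tenth of cells, or fewer, being otic.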